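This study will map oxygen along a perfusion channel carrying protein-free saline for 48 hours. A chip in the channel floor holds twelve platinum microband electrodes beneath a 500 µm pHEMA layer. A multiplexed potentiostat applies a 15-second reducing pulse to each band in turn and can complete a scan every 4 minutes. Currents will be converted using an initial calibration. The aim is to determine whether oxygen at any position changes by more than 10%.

Scan frequency will be set by a limit on total pulses per band. Frequent pulsing under thick pHEMA can raise current magnitude despite pauses for oxygen recovery, so continuous scanning could create an apparent increase well above our threshold.

We will allow E = 3% drift over T = 2,880 minutes. With a provisional gain of k = 0.1% per pulse, the minimum interval, kT/E, is 96 minutes. Scans will therefore be scheduled every 2 hours.

Because this coefficient is weakly established and may differ for our geometry and pulse length, we will measure it first. Separate groups of at least three bands will be pulsed hourly and every 2 hours for 48 hours in protein-free saline at constant oxygen and temperature. Mean magnitude over each pulse's final 5 seconds will be regressed on time, giving k = 100 × slope × interval / initial magnitude. Agreement between groups will support budgeting by count.

Excessive drift or spread will trigger a longer interval. No common correction will be applied, because frequently pulsed sensors drift unequally. Air-saturated readings will bracket the main run, with gains flagged as possible pulsing drift and losses as possible fouling.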